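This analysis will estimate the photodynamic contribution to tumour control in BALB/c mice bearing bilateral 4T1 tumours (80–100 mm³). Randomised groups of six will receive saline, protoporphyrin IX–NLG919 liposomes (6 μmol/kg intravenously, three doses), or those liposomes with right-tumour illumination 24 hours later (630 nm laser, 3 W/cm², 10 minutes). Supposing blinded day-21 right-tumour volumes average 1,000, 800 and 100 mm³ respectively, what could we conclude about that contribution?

Consider what a cell in the right tumour goes through. For 24 hours after injection it takes up some liposomes and experiences some IDO inhibition, while the porphyrin does little. Then it receives 3 W/cm² for 600 seconds, which is 1,800 J/cm² at the surface. Photodynamic treatment usually stays around 0.1 to 0.2 W/cm² or below, partly to avoid heating, so you are at least fifteen times above that.

In the first seconds, the porphyrin makes singlet oxygen, probably consuming oxygen faster than blood replaces it, and begins to bleach. Meanwhile, haemoglobin and other tissue pigments turn light into heat. Your tumour weighs about 0.1 g and intercepts roughly 0.75 W. If only a fifth is absorbed, it initially warms by roughly 25 °C per minute before losses. Conduction and blood flow will limit the rise, but within a few minutes the cell could well be above 50 °C, with its proteins denaturing and nearby vessels coagulating. For much of the exposure it is probably being cooked, which would also happen without any porphyrin.

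To matter, heat would need to explain a good part of the fall from 800 to 100 mm³, and at this irradiance it could explain all of it. None of your groups receives light without drug. The left tumour cannot settle the matter either, since thermal killing can also provoke a distant immune response.

You could conclude that adding this laser exposure reduced mean volume by 700 mm³, about 88%, relative to liposomes alone. You could not assign that difference to photodynamic action, and substantial thermal ablation is likely. I would reduce the irradiance to about 0.1 W/cm², monitor tumour temperature, and add a saline-plus-laser group. The effect of light with liposomes, beyond its effect with saline, would then estimate the contribution you want.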